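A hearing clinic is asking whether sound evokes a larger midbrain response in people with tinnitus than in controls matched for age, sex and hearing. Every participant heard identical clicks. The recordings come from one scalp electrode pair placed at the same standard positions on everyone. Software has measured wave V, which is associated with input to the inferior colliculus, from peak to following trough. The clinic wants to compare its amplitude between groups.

Each sweep contains a click-locked voltage plus background noise. Averaging N sweeps preserves the response while reducing independent noise by √N. Subtracting trough from peak then gives one amplitude per person.

Had this been fMRI, another step would intervene: outlining the colliculus and selecting its strongest voxels. That outline can affect patients more than controls, which is why hand-drawn and template masks should be compared. These data come from a fixed electrode pair. No boundary is drawn and no voxels are chosen, so the standard comparison applies.

1. Calculate each group's mean amplitude m, sample variance s² and size n.
2. Form the difference D = m₁ − m₂.
3. Variances of independent means add, so SE = √(s₁²/n₁ + s₂²/n₂).
4. Test D / SE with Welch's t-test, and report D ± t × SE, using the 95% critical value for Welch's degrees of freedom.

An interval above zero indicates a larger wave V in the tinnitus group, taken as group 1. Whether tinnitus itself or accompanying sound intolerance explains it remains a separate question.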